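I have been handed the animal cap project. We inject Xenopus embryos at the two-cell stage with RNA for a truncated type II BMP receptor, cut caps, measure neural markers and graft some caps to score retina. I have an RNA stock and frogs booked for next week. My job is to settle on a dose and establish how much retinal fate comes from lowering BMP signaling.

My instinct is to add RNA until the markers plateau. But this receptor can suppress Activin/Nodal–Smad2 signaling while plenty of BMP activity remains, and blocking both favors retina. I would be crediting one pathway with the work of two. Smad2 therefore has to set my ceiling.

I'll try 0, 30, 60, 125, 250 and 500 pg per cell. Phospho-Smad2 is faint, so I need phosphatase inhibitors and 20–75 µg of protein per lane. Failing that, I'll add 50 pg of Smad2 RNA per cell throughout a parallel series, control included, and confirm that it causes neither elongation nor eye-field expression alone. My control for Smad2 inhibition will be 100 µM SB431542, since 200 µM also hits BMP signaling.

At stage 15, I'll blot three clutches for phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. The totals should hold steady. Remaining activity is the treated phospho-Smad/loading ratio over the matched control ratio. Epidermal keratin should drop. If controls express brachyury, a drop there suggests Smad2 inhibition, so missing mesoderm cannot reassure me.

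I'll keep the dose that inhibits BMP most with phospho-Smad2 still inside control variation, even if blockade is partial. Possibly none will, and then I must change reagents or call it dual inhibition. I'll cross-check both pathways with 10–20 µM dorsomorphin, as 30 µM can lower Smad2 activity and 40 µM kills cells.

The main experiment needs control, BMP inhibitor, SB431542 and combined groups. If SB431542 adds nothing, I'll ask whether Smad2 was already suppressed.

The evidence is thin and labs disagree, so my own blots must decide. If we only wanted frog retina, dual blockade would be useful. Sustained in adherent human embryonic stem cells, however, it can repress eye-field genes. In any other system, I'd first compare those genes and retina formation with and without Activin/Nodal inhibition.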